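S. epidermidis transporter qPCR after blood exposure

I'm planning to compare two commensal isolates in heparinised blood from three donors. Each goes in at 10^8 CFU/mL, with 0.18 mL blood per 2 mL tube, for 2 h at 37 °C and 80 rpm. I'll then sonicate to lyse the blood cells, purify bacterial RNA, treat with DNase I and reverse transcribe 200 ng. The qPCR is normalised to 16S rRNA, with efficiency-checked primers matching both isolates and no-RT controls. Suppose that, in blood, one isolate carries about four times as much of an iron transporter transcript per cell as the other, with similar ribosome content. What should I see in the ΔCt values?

I first wonder whether so little blood could distort the comparison. At 10^8 CFU/mL, each tube holds roughly 2 × 10^7 bacteria, which should contain a few hundred nanograms to around a microgram of RNA. Recovering 200 ng could be tight and might mean pooling tubes, but lower yield affects target and reference together. The small volume doesn't change the ratio of bacteria to blood, evaporation from a capped tube over two hours is slight, and both isolates get the same headspace. I see nothing there likely to create or erase a fourfold difference.

Heparin carryover could inhibit reverse transcription or PCR. To hide the result, though, it would have to shift the target relative to 16S by about two cycles more in one isolate than in the other. With the same donors' blood and the same purification, that is unlikely. Residual human RNA could make up part of the 200 ng, but it dilutes both bacterial transcripts equally, and similar ribosome content makes 16S a fair per-cell reference.

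Taking ΔCt as transporter Ct minus 16S Ct, I'd expect the higher-expressing isolate to have a ΔCt about two cycles lower, since four is two doublings. For example, 14 in one isolate would correspond to about 12 in the other, giving a ΔΔCt near −2. At 90% efficiency, the gap would be about 2.2 cycles. Absolute values may shift between donors, but I'd expect roughly that gap within each donor's pair.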